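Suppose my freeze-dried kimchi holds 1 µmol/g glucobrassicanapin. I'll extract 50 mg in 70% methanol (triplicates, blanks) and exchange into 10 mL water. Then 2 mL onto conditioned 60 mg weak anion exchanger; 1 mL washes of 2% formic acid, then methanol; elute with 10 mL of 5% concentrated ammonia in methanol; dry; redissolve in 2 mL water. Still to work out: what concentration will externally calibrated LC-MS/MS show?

The acid wash followed by methanol would strip a weak acid from this cartridge, but glucobrassicanapin carries a sulfate group that stays ionized in 2% formic acid. The sorbent is protonated under those conditions, so the analyte stays bound. Ammonia then neutralizes the sorbent, and 10 mL is ample to elute a 60 mg bed.

The portion contains 0.050 g × 1 µmol/g = 50 nmol, which gives 5 µM in 10 mL. The 2 mL aliquot carries 10 nmol, and redissolving it in 2 mL restores 5 µM. The elution volume drops out on drying.

The final solution represents only 5 mg of kimchi per mL, with most sugars, sodium and organic acids washed away, so external calibration should be a fair approximation.

The LC-MS/MS should show about 5 µM, or roughly 1.9 µg/mL, probably a little less after ordinary handling losses. Blanks should show essentially none, and multiplying the reading in µM by 0.2 converts it to µmol/g dry weight.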